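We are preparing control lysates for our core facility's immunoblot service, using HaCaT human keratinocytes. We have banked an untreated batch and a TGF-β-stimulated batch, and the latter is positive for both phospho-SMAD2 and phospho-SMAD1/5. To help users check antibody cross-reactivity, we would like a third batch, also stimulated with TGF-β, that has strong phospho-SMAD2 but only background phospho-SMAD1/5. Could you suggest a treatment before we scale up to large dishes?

The natural first choice is 1 µM LDN-193189, since it eliminates the response to BMP4. With TGF-β, however, expect a reduced but visible phospho-SMAD1/5 band, which your users could mistake for cross-reactivity.

Use it together with 0.125–0.25 µM SB-431542. SMAD1/5 phosphorylation gives way to TGFBR1 inhibition sooner than SMAD2 phosphorylation does, so this small supplement can remove the unwanted band. The standard 10 µM would cost you both signals.

Pilot this in small wells, because the range was worked out in mammary lines and may shift in keratinocytes. Harvest at the phospho-SMAD1/5 maximum, which a time course will probably place near one hour. Run untreated cells beside TGF-β with vehicle, each inhibitor separately, the mixtures, and 10 µM SB-431542. Add BMP4 wells with and without LDN-193189 as a potency check.

After correcting for loading, work out (inhibited − unstimulated) / (TGF-β alone − unstimulated) for both targets. Scale up the mixture with the least SB-431542 that leaves no induced phospho-SMAD1/5 and nearly all the phospho-SMAD2, then blot the finished batch before distributing it.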